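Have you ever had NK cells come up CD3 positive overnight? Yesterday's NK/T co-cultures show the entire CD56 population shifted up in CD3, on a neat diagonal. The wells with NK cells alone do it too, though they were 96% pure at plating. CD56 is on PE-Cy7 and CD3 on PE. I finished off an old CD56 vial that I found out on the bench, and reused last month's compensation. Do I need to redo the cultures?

You almost certainly don't need to redo them. This looks like degraded PE-Cy7 from the bench vial. Light and warmth break down the tandem so that it emits more in the PE channel, making every CD56 positive cell look proportionally CD3 positive. That explains the diagonal, even in your NK-only wells. Last month's compensation could add to it, particularly if the antibody lot or voltages changed.

1. Restain spare cells with fresh CD56 and run new single-stain controls. Include a tube without CD3, which should show no PE shift. If the diagonal disappears, carry on.
2. If you can rinse any antibody from the old vial, stain beads with it alone. More PE spillover than the fresh vial gives, at identical settings, confirms degradation.
3. To rescue yesterday's files, recompensate using that old-vial control. Failing that, use the NK-only wells to adjust the PE-Cy7 spillover into PE until the CD56 bright and dim cells have the same PE median, then apply it throughout. Record this as a manual correction.

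Real T cells should remain distinctly CD3 bright. Repeat the experiment only if the populations still overlap and you have no cells left, and be cautious about reporting CD3 positive CD56 positive frequencies from the rescued files.

For next time, keep tandems cold and dark, and wash out fixative promptly, since prolonged fixation also damages them.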